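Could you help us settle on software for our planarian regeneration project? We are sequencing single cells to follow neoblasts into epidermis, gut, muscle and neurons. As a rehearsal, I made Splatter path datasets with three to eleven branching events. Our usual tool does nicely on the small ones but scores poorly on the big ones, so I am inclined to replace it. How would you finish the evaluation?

Splatter grows each branch through random expression changes, with nothing keeping it clear of older branches. Bigger trees therefore acquire false bridges, which trip some tools far more than others. Your tool may be fine.

For each dataset, measure the percentage of nearest-neighbour connections between branches that share no junction, both in normalized expression and after embedding. This is a rough guide, so check the labelled plots too. Compare candidates at sizes where bridges are scarce, then repeat on similarly screened PROSSTT simulations. Switch only if a rival wins on well-separated trees from each simulator.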